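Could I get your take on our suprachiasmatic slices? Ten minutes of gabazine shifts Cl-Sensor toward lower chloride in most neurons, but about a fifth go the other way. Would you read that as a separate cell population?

Not yet, although it's plausible. Gabazine should lower chloride where GABA-A receptors were loading it, and raise it where they were letting it out. Both occur in the SCN, varying with region and circadian time, so your fifth could be one end of a continuum or a temporary state. Losing inhibition might also depolarise some cells enough to draw chloride in through other routes, though that is uncertain in SCN slices.

I'd check in this order:

1. See whether the reversal exceeds vehicle drift and repeats in the same cells after washout. YFP bleaching, slice movement and acidification can all mimic rising chloride, so inspect both raw channels and check pH in sister slices.
2. Plot each response against its starting ratio, using separate baseline frames for the two axes to avoid regression to the mean. A smooth trend through zero suggests a continuum, while two clusters recurring across animals support distinct groups.
3. Repeat 10 µM gabazine in 1 µM TTX, and test brief muscimol separately. TTX also reduces GABA release, so muscimol is the clearer test: the minority should lose chloride while the rest gain it. If they gain it with both drugs, suspect depolarisation by gabazine.
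4. Map the cells onto core and shell, and compare day with night. Then try 10 µM bumetanide, which should shrink the minority if NKCC1 keeps their chloride high.

I'd call them a population if the behaviour is reproducible and tracks location or VIP or AVP staining. If imaging stays ambiguous, gramicidin recordings will establish the driving force and whether gabazine depolarises them. Passive entry requires a voltage positive to chloride reversal.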